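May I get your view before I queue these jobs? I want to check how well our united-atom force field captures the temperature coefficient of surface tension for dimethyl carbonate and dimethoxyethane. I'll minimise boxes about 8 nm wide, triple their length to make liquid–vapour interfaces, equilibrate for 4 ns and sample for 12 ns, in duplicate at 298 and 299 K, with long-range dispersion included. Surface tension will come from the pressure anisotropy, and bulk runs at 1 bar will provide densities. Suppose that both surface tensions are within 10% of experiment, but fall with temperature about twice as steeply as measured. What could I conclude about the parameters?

I first want to know how much signal there is. Liquids like these have surface tensions of roughly 25–30 mN/m, falling by roughly 0.12–0.14 mN/m per kelvin. Between 298 and 299 K, a doubled slope therefore means an extra drop of only about 0.13 mN/m.

Next I ask what each step adds. The pressure anisotropy is a small difference between strongly fluctuating quantities. The vapour space creates the interfaces but adds no useful sampling, and the thermostat fixes the mean temperature without removing those fluctuations. For this box and 12 ns, my rough estimate is a standard error of 0.2–0.5 mN/m per run. Averaging duplicates gains a factor of √2, and subtracting the two temperatures loses it again. The slope is then uncertain by roughly 0.2–0.5 mN/m per kelvin, which exceeds the slope itself. Even its sign could come out wrong, and both liquids looking too steep could easily be chance. The same noise is only 1–2% of the absolute tension, so that comparison survives.

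I also wonder about the dispersion treatment and finite box, which can shift the tension. Those offsets should be almost identical one kelvin apart, so they are unlikely to double the slope. Four nanoseconds should equilibrate these mobile liquids, and the separate density runs add no noise to the tension.

I would conclude that the parameters reproduce room-temperature surface tension to about 10%, but that their temperature coefficient remains untested, so I wouldn't refit anything. Before queuing, I'd spread the temperatures out, for example to 283, 298, 313 and 328 K, estimate errors by block averaging, and fit a line against experiment over the same range. That should cut the slope uncertainty to roughly 0.01 mN/m per kelvin. If a twofold discrepancy persisted then, it would show that the model overestimates the surface entropy.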